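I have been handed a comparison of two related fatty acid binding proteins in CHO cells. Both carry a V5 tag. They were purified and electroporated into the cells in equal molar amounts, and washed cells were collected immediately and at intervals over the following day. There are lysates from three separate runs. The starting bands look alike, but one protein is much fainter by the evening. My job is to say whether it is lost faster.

My first thought is whether something other than the proteins could create this gap. When relatives are expressed from plasmids, a common vector can restrict one coding sequence much more than the other. In that setting I would want both in a second backbone, with a different 5′ untranslated region, before spending time on turnover.

These cells received finished protein, though. They have no construct to transcribe and no introduced message to translate. Whatever plasmids were used for production could have affected the yield, but measuring out equal amounts after purification removed that difference. Recloning would answer nothing, so I will analyze this as a normal decay experiment.

First, I will dilute the starting lysates serially to find the range in which signal tracks amount. The faint late bands must fall within that range too.

Second, I will run both time courses from each electroporation on one membrane, subtract local background and correct each band for loading. I will check that the two cultures grew and survived similarly, since cell division also dilutes a delivered protein.

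Third, I will divide each corrected signal by the value for the same protein at time zero. This gives the fraction remaining and allows for small differences in delivery.

Fourth, I will plot the natural logarithm of that fraction against time. If the points follow a straight line, its slope is −k, and the apparent half-life is ln(2) / k. If they curve, I will report the fractions at each time without forcing a single half-life.

Finally, I will compare the two rates within each run, treating the three runs as my replicates. If the difference is consistent, I can write that one tagged protein disappears faster after delivery into CHO cells.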